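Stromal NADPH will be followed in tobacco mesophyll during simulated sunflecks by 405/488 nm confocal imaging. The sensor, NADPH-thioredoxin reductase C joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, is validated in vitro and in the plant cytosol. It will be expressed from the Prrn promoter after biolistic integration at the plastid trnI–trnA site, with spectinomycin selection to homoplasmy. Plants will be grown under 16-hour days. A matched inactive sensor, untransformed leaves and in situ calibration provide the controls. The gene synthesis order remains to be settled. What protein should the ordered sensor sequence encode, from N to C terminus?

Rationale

The coding sequence depends first on where translation occurs. A gene integrated at trnI–trnA is translated by plastid ribosomes, so its product starts in the stroma. Native NTRC is nuclear encoded and carries a transit peptide that is removed during import. That peptide has no targeting role here and might be incompletely processed, so the sensor should begin with mature NTRC, preceded by an initiator methionine.

Stromal conditions could also affect the choice of domains. NTRC normally folds and acquires FAD in this compartment, and GFP derivatives mature there readily. Exchange with native redox partners and illumination-driven pH changes may influence the response, but these are matters for the planned calibration and controls. They offer no clear reason to rearrange a validated fusion or remove its thioredoxin domain.

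The linker raises a different concern, because the construct must remain intact through repeated regeneration and subsequent plant growth. Plastids have active homologous recombination, and 45 residues of Gly/Ser/Ala occupy 135 bases that could easily contain long direct repeats. Recombination between them could shorten the linker in frame, leaving a fluorescent protein with altered coupling between its domains. Spectinomycin would not select against that deletion, and a homoplasmy test on a large fragment might miss it. This risk lies in the DNA, however. All three amino acids have at least four codons, allowing the repeats to be broken up without changing the protein. The flexible linker is also unlikely to need replacing for protease resistance, since it lacks the basic and bulky hydrophobic residues that many proteases prefer.

The order should therefore encode, from N to C terminus, methionine, mature NTRC with both its reductase and thioredoxin domains, the unchanged 45-residue linker and roGFP2, with no transit peptide. The single precaution is to encode the linker with varied synonymous codons that avoid direct repeats, in both the active and inactive constructs. Confidence in this architecture is high, with linker deletion a modest and avoidable risk.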